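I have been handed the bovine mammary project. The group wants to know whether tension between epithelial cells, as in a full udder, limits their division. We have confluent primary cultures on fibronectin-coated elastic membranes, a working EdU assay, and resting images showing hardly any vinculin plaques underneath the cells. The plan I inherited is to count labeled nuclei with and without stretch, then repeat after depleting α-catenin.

Those vinculin images were taken at rest, and the pull will still reach the cells through fibronectin. Scarce plaques cannot tell me that focal adhesion kinase (FAK) will stay quiet. If stretch activates it, its push toward division could cancel a junctional brake, and I would wrongly report no effect.

I therefore need FAK blocked from the first run. I will pair static and stretched membranes for vehicle, inhibitor alone, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. PF-573228, initially 10 µM, goes into both members of each treated pair two hours early and stays there. I will hold 20% stretch for eight hours, with EdU during the final two.

For each pair, I will divide the stretched labeled fraction by the static one, comparing log ratios over at least four experiments. A hidden brake predicts ratios near one in vehicle, lower with inhibitor, and near one again when α-catenin is also depleted.

Findings differ among labs, and junctional load could even promote division in mammary cells. I must establish the direction here, and stain basal phospho-Tyr925 FAK to see whether stretch raises it and the drug stops that.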